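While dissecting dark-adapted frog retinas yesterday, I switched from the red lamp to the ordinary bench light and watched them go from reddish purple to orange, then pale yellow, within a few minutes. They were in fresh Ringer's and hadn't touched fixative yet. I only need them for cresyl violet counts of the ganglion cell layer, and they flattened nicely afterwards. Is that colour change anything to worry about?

No, that's normal bleaching of the rod visual pigment. Dark-adapted rhodopsin is reddish purple, and white light converts it through orange intermediates to yellow products, including retinal. The retina may then fade almost to colourless as retinal is reduced to retinol.

This happens in the photoreceptor outer segments and won't change the number of cells in the ganglion cell layer or how they take up cresyl violet. Carry on with fixing and staining as planned, with the ganglion cell side up.

Next time you can use the bench light as soon as the retina is free. The dark adaptation is still worth keeping, because it helps the pigment epithelium come away cleanly.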